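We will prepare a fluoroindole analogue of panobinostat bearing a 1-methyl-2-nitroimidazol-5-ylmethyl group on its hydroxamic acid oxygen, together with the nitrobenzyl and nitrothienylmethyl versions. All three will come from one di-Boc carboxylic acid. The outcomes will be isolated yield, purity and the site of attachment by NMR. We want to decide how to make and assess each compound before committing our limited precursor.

Routes will be assigned by mask. Using alkoxyamine coupling throughout would put the nitroimidazole target at risk, because working experience shows that its alkoxyamine is unstable. Whether it breaks down unaided or is damaged by the hydrazine used to make it is unresolved. We will avoid it by alkylating the protected hydroxamic acid. That reaction gives about 70–85% with di-Boc panobinostat at small scale, although no direct comparison with coupling exists. We will pilot it on our analogue.

1. We will stir the protected acid with carbonyldiimidazole (1.5 equivalents) in dry THF at room temperature for 4 hours.
2. We will add hydroxylamine hydrochloride (2.0 equivalents), continue for 19 hours, and isolate the hydroxamic acid, budgeting for 50–75%.
3. This intermediate, in dry DMF (1.5 mL per 0.57 mmol), will receive sodium hydride (1.5 equivalents) at −5 °C for 10–20 minutes. Because thermal runaway is possible, batches will remain small and never be heated.
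4. The chloromethyl nitroimidazole (1.1 equivalents) will be added under precautions for hazardous alkylators. The mixture will come to room temperature and stir for 18 hours.
5. Carbon NMR must show an oxygen-bound methylene before Boc removal, since alkylation does not guarantee that linkage. We will report stepwise yields, overall yield and final purity.

Should the analogue prove base-sensitive, we will make a few milligrams of the nitroimidazole alkoxyamine and couple it at once, preparing and coupling the nitrobenzyl reagent in parallel. Yields will be measured by NMR against an internal standard. Two good couplings will justify coupling with equally prompt handling. Two failures will send us to the shared steps. Success with only the control will flag the problem without explaining it, and we will return to small-scale alkylation.

The other two targets will be coupled using PyBOP and triethylamine in THF, with the short-lived nitrothienylmethyl reagent made fresh. The first portion of precursor will go to the nitroimidazole alkylation pilot.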